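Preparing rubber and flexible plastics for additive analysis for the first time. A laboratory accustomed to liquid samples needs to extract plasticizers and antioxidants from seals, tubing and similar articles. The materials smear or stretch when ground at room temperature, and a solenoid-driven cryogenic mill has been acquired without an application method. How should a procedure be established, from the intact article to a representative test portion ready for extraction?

Cut the article small, mill it at liquid-nitrogen temperature, and validate the procedure by extraction recovery. Take 5 to 10 g from several positions through the full wall thickness, separating different layers or components. Cut it into 2 to 3 mm pieces with clean steel tools, avoiding solvent wiping, which removes additives.

Use steel vials, since polycarbonate can contribute bisphenol A and other contaminants. Start with 1 g per small vial, no more than a third full. Precool for 15 minutes, then run four 2 minute cycles at 10 cycles per second with 2 minutes of cooling between. Work with good ventilation and face and hand protection, and never seal liquid nitrogen inside a vial.

Aim for particles below about 0.5 mm. If pieces survive or smear, reduce the load and cool longer before adding cycles. If the powder stays coarse, compare rates of 8, 10, 12 and 15 on your own material, since the fastest setting does not necessarily grind finest. Silicone may remain stubborn, and thin slices with longer extraction are a good alternative. For PVC, dissolving in tetrahydrofuran and precipitating the polymer can replace milling.

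Warm vials before opening to prevent condensation. Regrind any oversize, combine and mix everything, and promptly weigh 0.1 to 0.5 g portions, since rubber powders clump again. Store the remainder cold and dark in glass.

For each material type, check triplicate portions, a milled additive-free polymer blank and, where available, a reference material. Extract the residue again too, because good spike recovery doesn't prove that embedded additives were released.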